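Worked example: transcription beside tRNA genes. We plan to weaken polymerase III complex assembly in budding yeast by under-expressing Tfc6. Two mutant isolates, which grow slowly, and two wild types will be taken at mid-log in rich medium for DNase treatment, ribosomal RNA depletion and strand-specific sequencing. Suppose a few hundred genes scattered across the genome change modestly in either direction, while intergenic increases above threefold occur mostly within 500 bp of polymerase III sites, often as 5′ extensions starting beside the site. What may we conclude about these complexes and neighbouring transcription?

The telling detail is where the new RNA begins. Tfc6 is a subunit of TFIIIC, which binds tRNA genes and recruits TFIIIB and polymerase III. The large intergenic increases cluster within 500 bp of the sites these complexes occupy, and many start right beside them. Strand-specific reads establish that the extensions run in the same direction as the adjoining gene.

Because Tfc6 is essential and the mutants grow slowly, we should ask whether stress or reduced growth could produce this pattern. Those responses act on genes according to their regulation, wherever they lie, and could readily explain the few hundred modest, scattered changes. They would not be expected to concentrate new start sites beside polymerase III genes. With roughly 300 such sites, 500 bp on either side covers only about 2–3% of a 12 Mb genome, or roughly a tenth of its intergenic DNA. Finding most of the strong increases there is a marked enrichment that slow growth does not account for.

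We may conclude that assembled polymerase III complexes normally restrain nearby intergenic transcription, most likely by polymerase II, and help keep neighbouring genes starting at their proper positions. When assembly is weakened, cryptic starts beside the sites become usable and yield 5′-extended RNAs. The scattered gene changes are best treated as largely secondary, while the clustered ones support a local barrier role for these complexes in addition to making tRNA.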